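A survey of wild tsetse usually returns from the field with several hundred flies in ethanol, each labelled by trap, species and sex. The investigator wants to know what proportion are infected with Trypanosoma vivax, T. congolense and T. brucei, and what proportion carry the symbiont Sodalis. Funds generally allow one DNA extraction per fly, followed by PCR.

Extract the head with its proboscis, and leave out the abdomen. Whole flies overstate infection because swallowed trypanosome DNA reportedly remains detectable in abdomens for up to eight days, whereas heads clear within 24 hours. This single extract detects all four organisms. Even T. brucei can appear in several percent of heads, although dissection usually finds gland infections in under 1% of flies. Treat the result as a proxy that misses midgut-only infections. The clearance times are preliminary, so test some matching abdomens to see how much tissue choice matters.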